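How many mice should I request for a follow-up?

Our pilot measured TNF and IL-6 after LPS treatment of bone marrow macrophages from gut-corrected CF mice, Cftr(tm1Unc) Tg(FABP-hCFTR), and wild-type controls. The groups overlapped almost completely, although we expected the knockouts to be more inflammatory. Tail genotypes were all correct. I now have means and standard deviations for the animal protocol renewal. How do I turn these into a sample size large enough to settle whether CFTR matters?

Change the donors before calculating anything. Macrophages from this strain express the supposedly intestinal human CFTR transgene, with RNA at roughly the normal mouse level. Your pilot therefore probably doesn't estimate the effect of CFTR loss. Extra animals or transgene-matched controls would still leave CFTR in both groups.

1. Request Cftr-null, F508del or G551D mice with wild-type littermates, and make sure the line has no rescue transgene. If bowel obstruction rules these out, use LysM-Cre deletion with Cre-matched controls and measure how complete the deletion is.

2. Extract RNA from differentiated macrophages and treat it with DNase. Run a mouse-specific RT-qPCR targeting the disrupted region and a second assay that detects human CFTR. Include any saved pilot cells, wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase.

3. If the second assay amplifies both species, a signal there with none in the mouse assay suggests the transgene. Sequence the product to rule out leftover mouse transcript. Provided both species amplify with similar efficiency, relative abundance is 2^(−ΔΔCt). Here ΔCt is CFTR Ct minus reference gene Ct, and ΔΔCt is mutant ΔCt minus wild-type ΔCt.

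4. Probe for protein with an antibody that binds both species, preferably beside transgene-free null cells. Point mutants may keep RNA and protein, so confirm their defect functionally.

5. In the renewal, describe the pilot cells as lacking mouse Cftr but probably expressing human CFTR, and leave the biological question open until the repeat.

Then power the repeat for the smallest difference you would consider important, using the pilot's scatter only as a provisional guide. Avoid claiming that the transgene caused your overlap. Its expression is better established than any functional rescue, which you could test by comparing null littermates with and without it.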